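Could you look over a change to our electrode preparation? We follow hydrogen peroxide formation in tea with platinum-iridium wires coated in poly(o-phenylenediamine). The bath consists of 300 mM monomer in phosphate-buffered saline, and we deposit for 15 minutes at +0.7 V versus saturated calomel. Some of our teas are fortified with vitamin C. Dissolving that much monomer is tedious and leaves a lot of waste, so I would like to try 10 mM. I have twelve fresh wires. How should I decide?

Your bath contains no enzyme, and your analyte reacts directly at the metal. The film only has to admit peroxide and exclude interferents, so an ordinary barrier comparison will answer your question.

Dilution becomes risky when glucose oxidase has to be captured as the polymer forms. Such a film can reject ascorbate perfectly well while losing most of its glucose response. That behavior is not seen consistently across laboratories, and you would need to test it against 300 mM controls if you ever made those sensors. Your present electrodes have no enzyme loading to lose.

1. Clean all twelve wires. While they are bare, record a peroxide calibration and the current for 1 mM ascorbate, along with a few lower concentrations.
2. Coat six at 300 mM and six at 10 mM, keeping the buffer, potential and time the same. The polymer seals itself as it grows, so even a few millimolar normally gives a good barrier.
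3. Rinse the wires, let the background settle in fresh buffer, and repeat the measurements at the same working potential.
4. Calculate ascorbate permeability as 100 times the coated current divided by the bare current. A good film gives roughly 0.1–0.3% at 1 mM. Look at the lower concentrations as well, because the response is curved and the ranking may change.
5. Confirm that the peroxide slope is adequate. Then divide the ascorbate current by the peroxide current at the concentrations you expect in tea.

Base the decision on those measurements, since the speed at which the deposition current falls does not tell you how well a film blocks. If the two groups agree within their scatter and the interference is acceptable, switch to 10 mM. Run your usual spiked tea sample to confirm recovery, and enjoy the smaller waste bottle.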